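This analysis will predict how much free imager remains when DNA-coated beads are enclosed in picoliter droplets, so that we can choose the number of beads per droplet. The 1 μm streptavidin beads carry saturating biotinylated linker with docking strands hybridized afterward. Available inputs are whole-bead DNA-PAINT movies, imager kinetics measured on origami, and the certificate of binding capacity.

Sites per bead will come from the movies. Certified capacity can be a thousandfold above the hundreds typically accessible, which would grossly exaggerate predicted depletion. Because that gap is known from only one product, we will measure our batch.

We will merge consecutive localizations into events, count them over each bead, and invert a simulation of events against site number, checking against N ≈ events/(k_on × concentration × duration). Estimates must remain stable in half-length movies. The droplet model will use this distribution with the same origami on-rate assumed in counting.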